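Just below iron's main X-ray absorption edge sits a small peak. When it's unusually intense in a two-iron enzyme, people infer an open core with a terminal iron-oxygen bond. But calculations give a distorted closed core the same intensity. You need other evidence, such as the distance between the irons.

Now take a water laboratory measuring a minor form of microcystin. The mass is right, the retention time is right, and the routine fragments are right. Yet isomers pass all those tests and inflate the answer, until someone monitors fragments that differ between them.

The physics is unrelated, but both tests admit more candidates than the observer has in mind. Try that thought on this plan.

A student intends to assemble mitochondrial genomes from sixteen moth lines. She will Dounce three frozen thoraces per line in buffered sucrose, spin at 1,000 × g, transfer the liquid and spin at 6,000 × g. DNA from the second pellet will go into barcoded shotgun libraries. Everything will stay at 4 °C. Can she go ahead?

Her test for a mitochondrion is that it stays up at one force and comes down at another. That's her peak, so what else could pass? In moth thorax, a great deal of nuclear DNA does, probably in small or broken nuclei. Her pellet will be no richer in mitochondrial DNA than whole tissue, so she will gain no coverage for her trouble.

No analogy gives you the right force. That is a fact about the tissue, and here 6,000 × g is useful for throwing nuclear material away. She should keep its supernatant and collect mitochondria at 13,000 × g, allowing 10 minutes per spin. For her species, she should first try middle spins from 2,000 to 8,000 × g, measure mitochondrial and single-copy nuclear genes by qPCR, and pick the best final ratio with enough DNA for a library.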